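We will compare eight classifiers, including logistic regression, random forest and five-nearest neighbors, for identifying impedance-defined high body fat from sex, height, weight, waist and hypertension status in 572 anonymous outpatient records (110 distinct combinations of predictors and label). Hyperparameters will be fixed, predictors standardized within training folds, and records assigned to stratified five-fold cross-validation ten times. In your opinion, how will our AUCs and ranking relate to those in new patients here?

I keep returning to 572 records collapsing into 110 combinations, about five copies each. Height, weight and waist at ordinary clinical precision should make nearly everyone unique, so I suspect repeated entries. Very coarse rounding could produce honest matches that would recur in new patients, but that seems less likely, and the raw values would show it.

I picture one patient passing through the study. She is measured, receives her impedance label and goes home, while her record appears five times. At the shuffle, one copy lands in validation. The chance that all four others land beside it is roughly 0.2 to the fourth power, well under 1%. By the time she is scored, she is almost certainly no longer a new patient, because the model has seen her measurements and her answer. Fixed hyperparameters, within-fold scaling and ten reshuffles do nothing to prevent this.

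How much does that matter? A deep random forest can give her a leaf of her own, even if her body fat is surprising for her build. Five-nearest neighbors finds around three copies of her at zero distance, usually enough to carry the vote. Logistic regression must fit one smooth boundary through everyone, so it gains much less. The advantage falls on precisely the difficult patients who limit real performance, and it could easily exceed the true differences between algorithms.

I therefore expect your AUCs to be optimistic, with random forest probably approaching 1 and nearest neighbors also inflated. In new patients, those models should fall furthest, and logistic regression may match or overtake them. I would trace the repeats, remove those that are copies, and keep identical predictor profiles in the same fold. With perhaps only 110 independent observations, even the corrected analysis may not separate the leading classifiers.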